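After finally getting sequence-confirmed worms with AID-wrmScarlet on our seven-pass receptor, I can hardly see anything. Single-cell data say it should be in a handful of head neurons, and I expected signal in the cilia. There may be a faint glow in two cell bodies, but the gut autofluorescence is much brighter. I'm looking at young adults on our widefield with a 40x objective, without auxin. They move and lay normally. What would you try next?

Most likely your receptor is simply scarce, as endogenously tagged GPCRs often are. Image L1s or L2s, which have less autofluorescence, with a 63x or 100x oil objective, ideally on a spinning disk. Immobilize with 5 mM levamisole, frame out the gut and try one to two second exposures. Compare N2 identically to see whether that glow is real. Green DiO filling helps locate amphid neurons, but avoid red DiI.

If signal is confined to cell bodies, the tag may be holding receptor in the ER or Golgi, or masking a C-terminal ciliary targeting motif. Test a receptor-dependent phenotype if you have one, since normal movement says little, and move the tag if it fails. A small ciliary pool could preserve function, so before trusting a cell body location, stain a separate knock-in carrying only a small epitope such as ALFA.

If you still see nothing, try anti-RFP staining or amplify with seven GFP11 repeats and neuronally expressed GFP1-10.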